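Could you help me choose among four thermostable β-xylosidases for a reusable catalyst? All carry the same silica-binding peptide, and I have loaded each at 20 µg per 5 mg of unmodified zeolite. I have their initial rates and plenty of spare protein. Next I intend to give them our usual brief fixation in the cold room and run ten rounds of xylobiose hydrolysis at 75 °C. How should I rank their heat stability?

Secure their attachment first, or your ranking may confuse enzyme release with heat damage. A customary 0.5% glutaraldehyde treatment, kept short and cold, can leave around half the activity elutable. Your support lacks amines, so only a protein network makes the reversible peptide attachment permanent.

Expect to need about 10%. Suspend each pellet in 40 µL of 25% glutaraldehyde plus 60 µL of 50 mM phosphate, pH 6. Rotate for 1.5 hours at 4 °C, then rinse three times with 500 µL of buffer. Evidence across enzymes is limited, so use your spare protein to try 0.5% and 3% too.

Expose samples, including uncrosslinked controls, to three five-minute changes of 1 M betaine, pH 6, at room temperature. The controls should release enzyme. Measure starting, eluted and bound activity, and select the lowest dose that prevents release while preserving activity. A shortfall in the total suggests inactivation or hindered diffusion.

Now rank the candidates by final-round activity divided by first-round activity on xylobiose. Cycle the controls as well, since crosslinking does not always improve reuse.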